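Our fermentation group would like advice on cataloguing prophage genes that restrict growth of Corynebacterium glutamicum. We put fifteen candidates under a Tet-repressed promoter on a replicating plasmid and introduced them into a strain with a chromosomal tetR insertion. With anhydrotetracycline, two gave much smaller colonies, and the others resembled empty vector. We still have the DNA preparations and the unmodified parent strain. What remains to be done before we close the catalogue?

Use the parent strain to test all fifteen plasmids without TetR. Induced cells can remain partly repressed and make too little protein to affect growth, even if you raise the dose or weaken the repressor. In the parent, expression is unrepressed from the start, so failure to recover colonies becomes a sensitive readout.

Electroporate equal DNA amounts into a single competent batch, alongside empty vector, one of your two inhibitors and a sample without DNA. Put the same preparations into the tetR strain without inducer, where normal recovery shows that the DNA is sound. Plate dilutions under selection. For each host, calculate construct colonies per microgram divided by empty-vector colonies per microgram, then repeat on another day.

Treat ratios below about 0.01 in the parent as provisional hits, and do not rely on a mere tenfold loss. That guide comes from limited mycobacterial evidence, so calibrate it with your own controls and replicates.

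Catalogue any gene that reproducibly inhibits in either assay. For the others, confirm normal growth and sequence the promoter and insert from parent-strain transformants before recording no inhibition at the expression achieved.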